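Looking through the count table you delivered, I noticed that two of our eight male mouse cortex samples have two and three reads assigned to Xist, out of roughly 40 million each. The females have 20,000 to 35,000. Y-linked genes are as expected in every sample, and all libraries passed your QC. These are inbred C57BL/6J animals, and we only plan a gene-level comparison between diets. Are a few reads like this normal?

Yes, that's normal, and those samples are fine to use. Two or three reads is about 0.01% of your female Xist signal, which is ordinary background. It can come from a little index hopping between libraries sequenced together, an occasional misassigned read, or trace transcription in males. A swapped sample would show thousands of reads, and even 1% female contamination would give roughly 200 to 350.

Keep all eight males and go ahead with the diet comparison, including sex in the model if you analyse males and females together. There's no need to edit the counts. If you plot Xist for a sex check, a log scale can make three reads look surprisingly different from zero, so counts per million on a linear axis will give a fairer picture.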